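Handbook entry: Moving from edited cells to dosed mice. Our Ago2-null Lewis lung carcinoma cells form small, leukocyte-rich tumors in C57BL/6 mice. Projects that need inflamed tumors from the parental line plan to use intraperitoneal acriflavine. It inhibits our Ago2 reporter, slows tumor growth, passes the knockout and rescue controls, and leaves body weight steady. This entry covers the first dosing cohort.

Acriflavine also inhibits topoisomerases, and injections reach dividing immune cells. Those controls cannot exclude immune suppression.

1. Count CD45+ cells per milligram on treatment day five. Expect roughly half the vehicle count, although deletion can triple infiltration.
2. Repeat both growth comparisons in Rag2-deficient mice, because acriflavine can keep working without T and B cells while deletion's benefit disappears.
3. Substitute the drug only if infiltration direction and immune dependence both match, since equal growth can conceal different mechanisms.

Evidence is limited and varies between labs, so verify this in our line.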